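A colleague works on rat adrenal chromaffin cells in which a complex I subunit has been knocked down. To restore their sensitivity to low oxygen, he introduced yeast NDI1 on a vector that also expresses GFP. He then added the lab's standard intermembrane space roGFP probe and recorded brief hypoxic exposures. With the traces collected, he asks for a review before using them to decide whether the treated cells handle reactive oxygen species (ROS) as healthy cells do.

Move the probe to the matrix, because that is the side NDI1 faces. Hypoxia makes reduced ubiquinone accumulate, which probably stalls NDI1 and causes it to leak electrons there. Peroxide could then diffuse outward and make the existing traces look healthy despite having a different source. In mouse glomus cells, NDI1 changes the normal hypoxic decline in matrix ROS into an increase.

Repeat the experiment as follows.

1. Use an NDI1 vector without GFP, whose fluorescence contaminates the roGFP measurement.

2. Express matrix roGFP in control and knockdown cells, each with and without NDI1. Controls carrying NDI1 are an experimental group, since the enzyme appears to override working complex I.

3. Image each cell without interruption through baseline, hypoxia and reoxygenation. Subtract background at both excitation wavelengths and calculate R = F400/F484.

4. Calculate ΔR = R(hypoxia) − R(baseline), taking the hypoxic reading before oxygen returns. Positive values mean oxidation. Confirm recovery, then add 0.1 mM hydrogen peroxide to verify that the probe responds.

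5. Compare the sign of ΔR among groups, using pilot recordings to estimate its size and scatter.

6. Follow NADH autofluorescence with 1 µM rotenone. If complex I carries the response, rotenone raises NADH and prevents any further hypoxic increase. If NDI1 carries it, rotenone does little and the increase persists. NADH may also rise faster with NDI1.

A reversible matrix increase found only with NDI1 would show that the enzyme has changed where ROS appears. It would not establish that ROS drives the rescue, because NADH signaling can return too.

The glomus evidence is narrow, and both leakage at NDI1 and outward diffusion are inferred. Glomus mitochondria are also unusually sensitive to oxygen, so he must establish the direction in chromaffin cells for himself.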